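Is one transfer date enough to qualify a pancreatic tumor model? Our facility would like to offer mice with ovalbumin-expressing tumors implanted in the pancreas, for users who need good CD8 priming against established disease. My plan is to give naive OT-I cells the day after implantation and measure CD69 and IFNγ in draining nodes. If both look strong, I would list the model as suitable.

Your users need established tumors, so test those before listing it. With transplanted melanoma in mouse lung, next-day transfers can make IFNγ, yet later ones can become activated and make little, even with stable nodules and tumor-free nodes. Laboratories disagree on this result, and another site may change it. For the pancreas it is a possibility that you need to check.

Keep day 1 as your positive control. Add unchallenged mice and a transfer after tumors establish but before they reach the nodes, trying day 7 first. Include a noninvasive line if available, because spread can occur during the assay.

Use dye-labeled cells. Read CD69 at 24 hours, then division and peptide-restimulated IFNγ at five days in parallel mice. CD69 alone shows only antigen encounter. Screen the harvested nodes for tumor with a calibrated assay.

If the later transfer makes IFNγ as well as the early one, qualify the model for that stage. If it divides but makes little, do not list it as supporting good priming.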